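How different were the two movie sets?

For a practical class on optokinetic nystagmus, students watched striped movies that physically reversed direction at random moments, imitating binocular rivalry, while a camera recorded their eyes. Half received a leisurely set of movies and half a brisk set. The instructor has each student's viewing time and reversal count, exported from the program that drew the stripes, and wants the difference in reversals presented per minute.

A counter that catches a fraction h of events at true rate T, and adds f spurious events per minute, reads M = hT + f. Subtracting two groups gives M2 − M1 = h(T2 − T1). This is how counts inferred from eye movements can understate a gap.

Here the counts come from the program that generated every reversal, so h = 1, f = 0 and M = T. Divide each count by its viewing time in minutes, average within each half of the class, and subtract. No correction is needed.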